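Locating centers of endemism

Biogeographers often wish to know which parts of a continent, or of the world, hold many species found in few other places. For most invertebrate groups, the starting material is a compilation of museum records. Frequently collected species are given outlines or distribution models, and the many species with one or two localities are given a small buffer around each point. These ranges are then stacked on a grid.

The traditional index adds up 1/A for the species present, with A denoting range area. It works where surveys have established the small ranges. For a species collected once, however, A reflects the analyst's buffer and is usually too small. The inflated weight lands on the collecting site, and the map fragments into islands of sampling.

The remedy is to weight every species by 1/(A + c), with c far larger than a buffer. For 30-km buffers, begin at 60,000 km². Arithmetic shows why so much is needed. Undamped, a one-buffer species is worth 35 species that each occupy 100,000 km². Raising its area to two buffers leaves it worth 18. Adding 60,000 km² makes it worth 2.5, while it still counts 17 times as much as a species covering a million km².

Total the weights in equal-area cells and define centers by a cutoff, such as the upper 10% of land. Draw this map for constants of 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km², since stability across a narrow set of small values proves little. Select the first in the series at which isolated buffer-sized spots have mostly faded while well-attested small centers survive, and state which centers vary with the choice.

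This inspection is necessary because 60,000 km² is a visually chosen, unvalidated default. Regional maps and poor dispersers may require less, and too much damping reduces the index toward ordinary richness.

Finally, examine the result beside a smoothed surface of record density. To gauge the remaining bias, model log rarity with a random forest on record density, climate, elevation, realm and the rarity of better-known taxa, tuning by spatial cross-validation. Predict again with maximum density in every cell. A substantial share of center area may vanish even after damping, and any centers that emerge should be regarded as places to survey.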